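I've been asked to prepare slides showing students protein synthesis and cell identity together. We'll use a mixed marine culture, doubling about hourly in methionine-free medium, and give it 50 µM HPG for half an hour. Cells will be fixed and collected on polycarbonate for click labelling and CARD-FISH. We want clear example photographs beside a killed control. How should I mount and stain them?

Competition from methionine is the obvious concern, but this medium supplies none.

The customary agarose coat gives me pause, since a porous support can keep some stain and glow behind the specimen. In deep-ocean samples given nanomolar HPG, embedding before clicking roughly doubles background, possibly through dye retention. With the less efficient standard azide and the membrane's own background, many active cells are missed.

That loss requires cells whose signal barely clears their surroundings. Mine will be growing fast with more than a thousand times as much label, conditions in which conventional BONCAT gives bright cells. I also need only illustrative pictures.

I'll follow the ordinary procedure: embed in 0.1% agarose, permeabilise, click with standard fluorescent azide, wash and hybridise. Then I'll counterstain with DAPI and photograph directly on the membrane, using one unsaturated exposure for live and killed samples.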